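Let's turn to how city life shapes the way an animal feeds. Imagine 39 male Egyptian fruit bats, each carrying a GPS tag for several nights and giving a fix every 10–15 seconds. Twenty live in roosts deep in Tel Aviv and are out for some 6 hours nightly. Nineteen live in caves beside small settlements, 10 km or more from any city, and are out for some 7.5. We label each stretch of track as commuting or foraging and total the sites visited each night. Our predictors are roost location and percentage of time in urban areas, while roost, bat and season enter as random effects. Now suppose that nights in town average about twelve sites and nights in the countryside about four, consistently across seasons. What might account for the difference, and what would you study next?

We start with a bat landing in a tree and follow that visit to our final count. First it becomes a cluster of GPS fixes. At one fix every 10–15 seconds, a stop of a few minutes leaves a dozen or more points, so we lose mainly quick snatches of fruit. Could buildings scatter the fixes and turn one tree into several sites? They could, but errors of roughly ten to a few tens of metres would have to split the typical stop into three. That is unlikely with any sensible site radius, and we can check by widening it.

Next, the cluster gets labelled as foraging and counted. Here a perch used for resting may become a site, while neighbouring orchard trees may merge into one. Either could shift the ratio, so we should read our number as distinct stopping places, without assuming that it counts meals. Even a rural bat using several adjacent trees is still staying in one patch.

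Finally, we sum over the night. Are we simply watching city bats for longer? They are actually out for less time, and visit about two sites an hour against roughly half a site. Longer rural commutes take up some of the night, but to explain a threefold gap they would have to leave only about two of those 7.5 hours for feeding, which is implausible as a routine.

So we can take the difference as real: urban bats switch sites much more often. The likeliest explanation is that irrigated streets and gardens offer many species of fruiting tree close together all year, making it cheap to move and mix a diet, whereas rural bats commute to a few rich patches and stay. Small crops, competition and disturbance could also encourage moving. Next we would identify the visited trees, map what is available, and test whether urban bats sample more species than proximity alone predicts, confirming diet from faecal DNA. We would also ask whether rural bats switch more on nights spent in town, which would point to flexible behaviour.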